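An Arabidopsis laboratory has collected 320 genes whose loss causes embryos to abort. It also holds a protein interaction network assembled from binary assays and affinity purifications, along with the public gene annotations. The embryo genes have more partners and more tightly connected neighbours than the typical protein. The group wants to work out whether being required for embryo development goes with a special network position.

Such data arise because proteins interact to do their jobs. Members of large complexes have dense neighbourhoods, many metabolic enzymes have sparse ones, and multifunctional proteins have extra partners. Mutant phenotypes also depend on those jobs, so function shapes both the gene list and its topology.

As a simple model, write a gene's network measure as x = b + Σₜβₜaₜ + δz + noise. Here aₜ is 1 if it carries term t, βₜ is that function's contribution, and z is 1 for embryo genes. For an embryo set D and control set S, each containing N genes, the expected difference in means is

δ + (1/N)Σₜβₜ(Dₜ − Sₜ),

where Dₜ and Sₜ are term counts. Random controls leave the second part in place, as do systematic assays and degree matching. It vanishes, whatever the βₜ, when all counts agree. We therefore minimise Q = Σₜ(Dₜ − Sₜ)². Adding one gene changes several counts, so terms cannot be filled separately.

1. Collect Gene Ontology process annotations and ancestors, without electronic or physical-interaction evidence.
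2. Select terms with at least n genes whose children each have fewer, tuning n to give several dozen.
3. Keep annotated network genes, and bar embryo and related lethal genes from the pool.
4. Draw N controls. Propose random swaps with unused pool genes, accepting those that lower Q. Stop at zero or 100,000 proposals, checking for a plateau.
5. Restart to obtain 1,000 sets, and draw unmatched sets too.
6. Verify much lower Q, similar mean terms per gene and limited overlap between sets. Repeat with finer terms.
7. Plot embryo-gene quantiles against both controls over the interquartile range. At each quartile, take p as the fraction of sets at least as extreme.

A remaining difference goes beyond annotated function but does not establish causation. Unannotated genes and uneven study of individual genes remain problems. Experience comes mainly from human networks, so report both comparisons to show what matching changes in plants.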